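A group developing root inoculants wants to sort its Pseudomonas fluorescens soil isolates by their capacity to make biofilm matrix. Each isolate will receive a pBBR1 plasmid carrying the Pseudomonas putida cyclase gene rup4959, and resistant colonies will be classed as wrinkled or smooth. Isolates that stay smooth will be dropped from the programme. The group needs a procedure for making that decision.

Plasmid-driven wrinkling requires a responsive host and a working cyclase, whereas selection requires only resistance. Smoothness can therefore reflect either the host or a broken plasmid.

It follows that delivery should minimize damage. Choose triparental mating, since electroporation reportedly rearranged these constructs in P. putida while conjugation did not. In other species, this is only a precaution.

Because a few colonies can miss a mixture, score at least 50 exconjugants. To separate host from plasmid, sequence the plasmid from smooth isolates, cure them, mate again, and score 50 more. Host-determined smoothness should survive that replacement.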